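Why should supplying more of something give a worse product? In enamel repair, a peptide coating can guide calcium phosphate into aligned crystals. Make the solution strongly supersaturated, though, and disordered mineral covers coated and bare teeth alike, probably because it precipitates without waiting for guidance.

In polymer chemistry, 1,3-diaminopropane joins chains by reacting at both ends. An excess lowers the material's softening temperature, probably because molecules attached at one end curl into rings and waste the attachment sites. The chemistries differ, but each input has an optimum, beyond which a competing process seems to gain ground.

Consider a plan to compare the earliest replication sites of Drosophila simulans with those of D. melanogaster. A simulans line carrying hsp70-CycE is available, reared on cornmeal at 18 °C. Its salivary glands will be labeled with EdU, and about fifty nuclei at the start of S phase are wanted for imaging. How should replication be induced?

The experimenter must pick the intensity of an input that has more than one effect. As intensity rises, the unwanted effect may overtake the wanted one. Heat is the input here, and a shared starting time is the counterpart of crystal order or a well-linked network. Too much heat could mix early nuclei with later ones, and their extra labeled sites might be mistaken for a species difference.

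In melanogaster glands, the usual 37 °C shock does retard and disperse entry, probably through uneven recovery from blocked transcription. A 35 °C pulse brings it within about 20 minutes. For simulans this is only a suspicion, and the analogies cannot supply its best temperature.

Start with 30 minutes at 35 °C, using larvae on the verge of pupation to minimize natural S phases. Run a 37 °C group and an unheated group alongside. Sample every ten minutes from 60 to 100 minutes of recovery at room temperature, expecting entry at 70–90 minutes if the timing carries over. Adopt the temperature and earliest time at which nearly all nuclei show early patterns.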